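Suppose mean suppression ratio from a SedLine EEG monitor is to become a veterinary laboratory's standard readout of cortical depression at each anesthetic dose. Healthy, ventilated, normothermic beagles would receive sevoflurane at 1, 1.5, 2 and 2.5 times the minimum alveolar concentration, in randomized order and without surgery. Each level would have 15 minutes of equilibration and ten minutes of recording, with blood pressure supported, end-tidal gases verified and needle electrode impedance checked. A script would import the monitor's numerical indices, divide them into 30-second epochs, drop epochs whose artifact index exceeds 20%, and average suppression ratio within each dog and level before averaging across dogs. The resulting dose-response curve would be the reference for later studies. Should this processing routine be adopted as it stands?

The routine is valid if the retained epochs represent each dose and the monitor scores them correctly. Hypothermia, hypercapnia and hypotension could deepen suppression, but temperature, ventilation and pressure are managed. Fifteen minutes at a verified end-tidal concentration allows several brain equilibration time constants for sevoflurane, and randomization spreads any carryover. Averaging within dogs first correctly gives each animal equal weight.

The remaining step is exclusion, which is harmless only if flagged epochs are about as suppressed as retained ones. With no surgery, checked electrodes and deep anesthesia, there should be little movement, muscle activity or contact noise at the higher doses. The EEG itself, however, becomes nearly flat stretches interrupted by abrupt, large bursts, and sevoflurane can add epileptiform spikes. A proprietary detector designed for humans could label either the flat signal or the sharp transients as artifact. The artifact index would then depend on the very state being measured.

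The effect could be substantial. Suppose ten of a level's twenty epochs are 40% suppressed and ten are 90% suppressed, giving a true mean of 65%. Rejecting the burst-rich half yields 90%, while rejecting the flatter half yields 40%. If all twenty are rejected, that dog disappears from that dose. Because these patterns emerge as concentration rises, the error would change the shape of the curve, and adding dogs would not remove it.

Simply dropping the filter would not settle the matter, since the suppression ratio may itself be unreliable during flagged periods. Good impedance establishes electrode contact but says nothing about classification, and the imported indices cannot show whether a flag arose from interference or from cortex. Misclassification has not been demonstrated in these dogs, but nothing in the routine excludes it, and later studies would inherit any bias.

The routine should therefore not be adopted as it stands. Raw EEG should be saved, and flagged and retained epochs at each dose reviewed blind to concentration, comparing the monitor's ratio with suppression measured from the trace. The reference curve should then exclude only confirmed contamination and use the trace-derived value wherever the monitor misreads real cortical activity.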